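How often does a mutant lack only what its label says? I've been reading about Robo3, a fly guidance receptor. A domain swap intended to make it uncleavable leaves cleavage intact but stops it binding a partner that increases its surface levels. Poor signalling could pass for evidence that cleavage matters.

Then there's Zymomonas. Deleting the catalytic part of this bacterium's ATP synthase eliminates an acid-triggered ATP rise, but inexplicably weakens other ATP production too. In both cases, collateral damage can inflate the apparent importance of the target.

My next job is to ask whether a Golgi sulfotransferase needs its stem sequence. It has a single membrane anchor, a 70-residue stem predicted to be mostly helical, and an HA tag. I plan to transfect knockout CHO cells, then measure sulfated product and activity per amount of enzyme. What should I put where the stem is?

Whatever I label "sequence removed" will also reposition the catalytic domain, and my assay will lump the effects together. Positioning is my counterpart to Robo3's partner binding and the bacterium's other ATP routes. My helix would span about 105 Å, but 70 flexible residues could reach 245 Å. I could mistake a geometric defect for a sequence requirement.

So I can't control length by copying the residue count. In a glycosyltransferase, both count-matched and minimal linkers can lose activity that a roughly half-length one keeps, probably because they misfold. For my sulfotransferase that's only a suspicion, which a series should test. I'll order glycine-serine linkers of 4, 38 and 70 residues and run them with wild type. I'll draw my conclusion from the strongest, and try neighbouring lengths if it falls short.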